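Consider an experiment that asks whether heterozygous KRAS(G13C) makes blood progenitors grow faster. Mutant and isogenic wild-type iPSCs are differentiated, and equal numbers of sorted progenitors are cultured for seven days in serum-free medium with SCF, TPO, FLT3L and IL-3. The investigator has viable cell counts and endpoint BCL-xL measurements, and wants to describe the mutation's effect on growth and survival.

These counts arise from genotype and cytokines acting together. Mutants survive and cycle better than wild type in SCF plus FLT3L, yet yield fewer cells when IL-3 is present. One cocktail therefore cannot define the mutation's effect.

Run SCF plus FLT3L with and without IL-3 alongside the full cocktail. Divide mutant by wild-type viable counts in each, and see whether IL-3 pushes the ratio below one. Raised BCL-xL describes only the survivors, so measure death directly. The evidence is narrow and results differ between laboratories, so confirm the direction in independent differentiations.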